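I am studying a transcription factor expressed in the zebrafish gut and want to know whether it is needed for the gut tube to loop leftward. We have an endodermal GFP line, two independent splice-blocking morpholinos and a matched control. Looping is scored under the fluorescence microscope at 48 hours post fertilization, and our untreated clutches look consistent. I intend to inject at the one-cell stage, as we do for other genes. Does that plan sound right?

Yes, inject as planned. Delivery becomes a problem when a gut experiment runs at about 6–8 days, after injected oligo has largely worn off. At that age, soaking larvae in morpholino can reach the pinocytic cells of the mid-intestine. Your endpoint is 48 hours, well within the working life of an injection, and the embryo does not yet have a functioning gut to take up oligo from the water.

Calibrate the needle and inject about 1 nl into the yolk at the one-cell stage. Titrate each morpholino to find the lowest dose that alters splicing without general toxicity. Keep uninjected and control-injected siblings alongside them, and confirm the splice change by RT-PCR at your endpoint.

Score looping blind as leftward, rightward or absent. Match embryos by developmental stage, since simple delay can resemble failed looping, and record heart looping to detect a broader laterality defect. Look for agreement between the two oligos, then support the result with mRNA rescue or a mutant.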